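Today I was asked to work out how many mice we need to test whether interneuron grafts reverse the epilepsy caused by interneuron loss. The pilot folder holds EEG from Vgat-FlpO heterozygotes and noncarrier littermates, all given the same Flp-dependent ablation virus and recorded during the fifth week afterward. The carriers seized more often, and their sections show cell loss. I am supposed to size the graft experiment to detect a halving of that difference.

I cannot size anything from that difference yet. Operated Vgat-FlpO carriers can seize without ablation, sometimes about as often as mice ablated weeks earlier, so cell loss may explain little of it. Histology cannot tell me how much, and colonies may differ. I will request carriers randomized to inducible ablation or control treatment, with identical surgery, two weeks of recovery, at least one baseline week of video-EEG, and four further weeks of recording. The mean rate change in ablated carriers minus that in controls, during the week we would assess grafts, is the quantity to halve. Baseline seizures would mean we are testing rescue of worsened epilepsy.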